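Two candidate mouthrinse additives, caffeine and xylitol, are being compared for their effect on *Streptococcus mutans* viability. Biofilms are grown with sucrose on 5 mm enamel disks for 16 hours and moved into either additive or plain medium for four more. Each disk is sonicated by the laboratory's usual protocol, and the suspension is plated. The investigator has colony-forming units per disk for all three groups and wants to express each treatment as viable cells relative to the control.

Simply dividing treated counts by control counts could report living cells as dead. To see why, let a disk release L live cells in particles averaging k live cells each. One particle makes one colony, so CFU = L/k, and

Observed ratio = true ratio × k(control)/k(treated).

If treated particles held ten times as many cells, an additive that killed nothing would seem to kill 90%.

There is reason to expect unequal k. Even while slowing growth, both additives can strengthen an established biofilm within four hours, apparently by inducing the lectin GbpC, which attaches cells to existing glucans. Identical sonication therefore does not ensure identical dispersal. The unwanted factor approaches one when even the strongest biofilm is reduced to singles and pairs, which leads to this procedure.

1. Prepare pilot disks for all three conditions, each in 750 µl of buffered saline.
2. Sonicate for 4, 8, 12 or 16 cycles of 10 seconds on and 10 seconds off, at full amplitude in an ice-cold cup horn. Twelve is a starting estimate, but instruments differ.
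3. Image at least three fields per sample in transmitted light. Calculate A = area of objects larger than a pair / total cell area. Because A understates thick clumps, use it to judge dispersal and never as a correction factor.
4. Find the condition whose A falls most slowly, and select the shortest duration that disperses it. This choice matters most.
5. Compare control counts at that duration with those at the mildest duration that disperses controls, to make sure sonication is not itself killing cells.
6. Repeat the experiment with the selected duration for every group, confirm that A is similarly low in all three, and calculate CFU(treated)/CFU(control).

The evidence for sonication resistance is qualitative and comes from one strain background in vitro, and the counting bias is deduced from it. Measuring A shows whether the problem affects these particular disks.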